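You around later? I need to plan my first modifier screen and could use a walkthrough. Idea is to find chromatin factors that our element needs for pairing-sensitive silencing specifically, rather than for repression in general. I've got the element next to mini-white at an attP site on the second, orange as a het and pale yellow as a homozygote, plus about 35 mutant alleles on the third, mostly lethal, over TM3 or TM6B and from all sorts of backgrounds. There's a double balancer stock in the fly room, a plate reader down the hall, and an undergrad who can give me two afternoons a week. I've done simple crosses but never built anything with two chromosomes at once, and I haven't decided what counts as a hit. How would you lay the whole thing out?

I'd screen for dominant effects, calling a hit anything that darkens element homozygotes while barely changing hets. Keep every X mutant for white.

- Use the double balancer to build element/element; TM3/TM6B.
- Meanwhile, cross each mutant to the double balancer, keeping +/CyO; mutant/TM6B males.
- Cross these to your new stock, keeping element/CyO; mutant/TM6B males.
- Mate those to both element homozygotes and white-eyed females at 25°C. Score offspring without balancers, against a wild-type third taken through identical crosses.

Pilot five alleles, with your undergrad collecting three pools of 20 age-matched female heads per genotype to read at 480 nm. Retest anything raising the homozygote/het ratio about twofold. Since backgrounds vary, confirm with an independent allele. Also cross hits to mini-white without your element at the same site, where neither hets nor homozygotes should change. Judge complete loss of pairing-sensitive silencing against that control's ratio, which can be well above two.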